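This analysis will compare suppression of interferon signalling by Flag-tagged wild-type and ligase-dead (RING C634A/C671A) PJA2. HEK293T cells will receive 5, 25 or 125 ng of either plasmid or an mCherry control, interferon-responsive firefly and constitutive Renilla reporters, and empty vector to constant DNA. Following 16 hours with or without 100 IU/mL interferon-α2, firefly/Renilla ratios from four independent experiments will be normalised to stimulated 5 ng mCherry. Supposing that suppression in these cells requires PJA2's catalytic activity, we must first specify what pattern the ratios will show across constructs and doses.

Your reference contains 5 ng of expression plasmid, whereas some samples contain 25 times as much. Empty vector equalises DNA mass but not the burden of making protein, and that burden need not affect inducible firefly and constitutive Renilla equally. At these doses in HEK293T cells I would expect modest drift, and your mCherry series measures it. Dividing by stimulated 5 ng mCherry merely sets the scale, so comparisons at matched doses remain valid. To mimic catalytic suppression, wild-type PJA2 would have to raise Renilla selectively and substantially, which the raw readings would reveal.

Equal plasmid also need not give equal protein. RING ligases often promote their own turnover, so the mutant may accumulate more than wild type. That would strengthen a finding that it fails to suppress. Only marked destabilisation would make its inactivity misleading, and a Flag blot across the 25-fold range would expose that.

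Finally, the mutant differs from mCherry in potentially retaining substrate binding. It could compete with endogenous PJA2 and lift signalling somewhat, but a large rise would require endogenous PJA2 to be a strong brake already. Substantial inhibition through binding alone would contradict your supposition that catalysis is required.

You should therefore specify that stimulated wild-type ratios fall progressively with dose, with little or modest suppression at 5 ng and the strongest at 125 ng. Stimulated mCherry is 1 at 5 ng by definition and should stay near that at higher doses. C634A/C671A should track dose-matched mCherry, or sit slightly above it, so the gap between mutant and wild type widens with dose. Unstimulated ratios should remain low for all three constructs, meaning that fold induction falls only with wild type. Comparable suppression by a similarly expressed mutant would count against the catalytic requirement.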